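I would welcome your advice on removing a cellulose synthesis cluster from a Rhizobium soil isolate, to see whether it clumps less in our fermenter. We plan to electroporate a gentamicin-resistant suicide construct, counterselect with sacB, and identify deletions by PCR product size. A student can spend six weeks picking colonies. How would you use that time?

Spend the first week finding out whether the construct integrates. A suicide donor can leave you with hundreds of colonies and no detectable crossover, which tougher counterselection cannot fix. That is known for the T-DNA of Agrobacterium Chry5, so treat it as something to check in your isolate.

1. Electroporate three aliquots with no DNA, your construct, and a replicating gentamicin-resistance plasmid. Plate each on gentamicin.
2. Choose another marker if the no-DNA aliquot grows. Improve electroporation if the replicating plasmid gives few colonies.
3. Test construct colonies by junction PCR, and finish conventionally with any true integrants.

The fallback is a replicating donor with resistance and GFP between the homology arms, and sacB and a red chromoprotein on its backbone. After antibiotic-free growth, you would select for the cassette on sucrose and verify green colonies lacking red with primers outside both arms. Confirm that the replicon and markers function in your Rhizobium.

Should good controls yield no integrants, give the student's remaining weeks to that donor.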